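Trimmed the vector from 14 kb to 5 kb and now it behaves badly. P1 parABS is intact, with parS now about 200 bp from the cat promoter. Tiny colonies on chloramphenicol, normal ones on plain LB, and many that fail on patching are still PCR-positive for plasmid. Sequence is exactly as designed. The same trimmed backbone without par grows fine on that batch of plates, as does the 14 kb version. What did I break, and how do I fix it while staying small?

Most likely, ParB is silencing cat. P1 ParB loads at parS and spreads into neighbouring DNA, and your trimming has put the promoter within easy reach. That explains why cells retain plasmid yet fail on chloramphenicol, while both controls grow well.

1. Flank parABS with one symmetric, high-affinity lac operator per side, so bound LacI can block spreading. Keep cat, the origin and the replication gene outside them. Put lacIq on the backbone (about 1.2 kb), since host LacI is unlikely to suffice, and omit IPTG and other lac inducers. The block may be incomplete with P1 ParB, so check that colony size recovers on chloramphenicol.
2. If silencing persists, move parS as far from the cat promoter as possible, also keeping it away from the replication gene. Rearranging adds no length, but spreading can extend for kilobases, so this may give only partial relief on a 5 kb circle. In parallel, give cat a stronger constitutive promoter to offset the remaining repression.
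3. Check whether trimming removed a terminator upstream of parAB. Read-through could raise ParB levels, worsening silencing and causing real instability. A short terminator would fix that, though it cannot block spreading.

The quickest causal test is to disrupt parS alone in the current construct. Restored colony size implicates ParB bound there. To distinguish silencing from true loss or reduced copy number, compare cat mRNA and plasmid DNA by qPCR in the two versions. Less transcript per plasmid confirms silencing. Restreak your PCR-positive colonies before retesting, since a few plasmid-bearing cells can give a band.

Meanwhile, try 5 to 10 µg/mL chloramphenicol with a plasmid-free control. If redesigning fails, restore some of the original DNA between parS and cat. Validate retention independently of resistance, because patching scores silenced plasmids as lost.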